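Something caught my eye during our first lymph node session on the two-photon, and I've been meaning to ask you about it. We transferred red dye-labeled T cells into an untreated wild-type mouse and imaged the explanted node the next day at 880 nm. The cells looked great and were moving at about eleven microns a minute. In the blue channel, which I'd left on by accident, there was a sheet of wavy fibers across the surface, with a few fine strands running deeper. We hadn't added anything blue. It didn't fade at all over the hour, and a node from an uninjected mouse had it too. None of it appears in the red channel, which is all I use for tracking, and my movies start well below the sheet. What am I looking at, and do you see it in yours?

That's almost certainly second harmonic generation from collagen, a normal sight in unstained nodes. The wavy sheet is the capsule, and the deeper strands are trabeculae and reticular fibers. Fibrillar collagen converts 880 nm light to 440 nm without absorbing it, so the signal is blue and doesn't bleach. I don't image nodes myself, but it's routinely seen and won't affect your tracking.

- To confirm it, tune to 920 nm. The signal will move to 460 nm, so it should disappear behind a narrow 440 nm filter, though a broad blue filter may pass both.
- Leave the channel on, since the capsule gives you a free depth reference and reveals dissection damage.

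Eleven microns a minute is right for healthy T cells, so carry on as you are.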